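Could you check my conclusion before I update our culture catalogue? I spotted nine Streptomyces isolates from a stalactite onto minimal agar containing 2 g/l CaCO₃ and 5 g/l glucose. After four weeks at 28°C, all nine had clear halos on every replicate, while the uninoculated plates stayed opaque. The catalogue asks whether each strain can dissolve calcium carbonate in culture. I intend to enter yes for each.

Your entries are justified, and you need no further plates to make them.

Glucose becomes a concern when a cave isolate fails to clear and someone takes that as inability. Sugar can suppress dissolution on a minimal base, so such an isolate needs testing on the same agar without sugar before it is called negative. You have no such isolate. All nine produced halos, which leaves no dissolver for the medium to have concealed, and no outcome on sugar-free agar could overturn a yes.

Photograph each strain beside an uninoculated plate and file the image with its record. Enter growth and clearing as separate observations. Then mark the strain positive, giving the full recipe, the temperature and the incubation time. Include the glucose concentration and the nitrogen source, since ammonium salts can themselves cause acidification during growth.

Suitable wording would be "dissolves CaCO₃ on minimal agar with 5 g/l glucose within four weeks at 28°C". Keep the claim to laboratory capacity, because halos do not establish that these strains were dissolving the stalactite.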